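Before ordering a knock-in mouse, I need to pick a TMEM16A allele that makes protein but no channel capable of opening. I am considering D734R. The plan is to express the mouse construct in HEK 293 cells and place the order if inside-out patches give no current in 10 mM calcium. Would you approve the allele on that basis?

Very high calcium is the customary test for a dead channel, but it misses working D734R channels. In these patches they ignore 10 mM calcium and open robustly with millimolar cadmium, an ion roughly a thousandfold weaker on wildtype. See this for yourself before spending the money: hold a patch at +60 mV and perfuse its cytoplasmic side with chelator-free 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. D734R impairs activation by calcium. Since you need a channel that cannot open at all, choose another allele.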